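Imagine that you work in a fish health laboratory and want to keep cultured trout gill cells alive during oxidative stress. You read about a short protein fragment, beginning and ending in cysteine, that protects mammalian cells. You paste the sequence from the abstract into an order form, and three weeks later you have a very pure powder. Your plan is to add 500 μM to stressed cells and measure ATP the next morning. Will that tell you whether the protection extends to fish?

It probably will not, because you may have bought a different molecule. Authors often print only the sequence of a peptide that was acetylated at one end and amidated at the other. Suppliers leave both ends free unless you ask. With terminal cysteines, that difference can turn protection into severe damage. At your dose, expect the uncapped powder to lower viability by itself and give little rescue. You might then blame the trout.

So compare the certificate with the full methods. H- and -OH mean free ends, while Ac- and -NH2 mean caps. Order the peptide and its controls capped.

The evidence for this toxicity is thin, and its threshold and mechanism are unknown, so check it in your gill cells. Give unstressed cultures each form at about 10 to 600 μM under your assay conditions. Calculate viability as 100 × (treated − blank)/(untreated − blank), and keep doses leaving about 90% or more. Only then add reduced, capped peptide together with the stress, matching reductant in the controls and measuring membrane integrity alongside ATP.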